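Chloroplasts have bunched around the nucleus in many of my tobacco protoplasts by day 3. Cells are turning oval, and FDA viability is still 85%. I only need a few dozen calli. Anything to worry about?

No, that all sounds healthy. Chloroplasts normally gather around the nucleus as tobacco mesophyll protoplasts prepare to divide, and the oval shape means they are building a new wall. With 85% viability, you should see first divisions within the next few days. Even if only 1% form colonies, a dish of 50,000 cells will give you far more than you need.

From here, I would do the following:

- Keep them at about 25°C in darkness or dim light, with the dishes sealed against evaporation.
- Count dividing cells in a few fields around day 7. Marking the underside of the dish lets you follow the same areas.
- Once divisions are widespread, usually at days 7 to 10, add a half to an equal volume of fresh medium.
- Feed weekly after that, lowering the osmoticum by roughly 0.1 M each time, since a sudden drop can damage the cells.
- When colonies reach about 1 mm, typically at four to six weeks, move them with a wide-bore pipette to solid MS with 3% sucrose. About 1 to 2 mg/L NAA with 0.2 to 0.5 mg/L BAP maintains callus. If you want shoots, use 1 mg/L BAP with 0.1 mg/L NAA in the light.

The cells will get paler as they divide, which is also normal. Browning is different, and usually means they are crowded or overdue for feeding, so split them into fresh medium. If they stay alive but haven't divided by day 10, check the hormones and make sure the density is around 20,000 to 100,000 per mL, since sparse cultures tend to stall.

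Contamination is now your main risk, so keep two or three dishes and feed them from separate aliquots. Pick about twice as many colonies as you need, while they are still well separated.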